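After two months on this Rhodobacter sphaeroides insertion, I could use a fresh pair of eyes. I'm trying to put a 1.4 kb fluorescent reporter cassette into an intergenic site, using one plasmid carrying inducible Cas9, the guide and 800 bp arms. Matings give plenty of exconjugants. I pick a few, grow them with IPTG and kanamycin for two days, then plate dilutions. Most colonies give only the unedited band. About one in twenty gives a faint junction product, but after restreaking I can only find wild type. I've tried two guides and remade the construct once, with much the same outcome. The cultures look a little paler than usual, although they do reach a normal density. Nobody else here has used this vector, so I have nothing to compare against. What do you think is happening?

Most likely Cas9 isn't killing unedited cells, through poor expression or escapers overtaking the two-day culture. The faint junction could be rare recombinants, plasmid integration or a PCR artefact.

Plate fresh exconjugants directly on kanamycin with and without IPTG, alongside a nontargeting control, which also tests whether the paleness is just expression burden. Expect at least 100-fold guide-dependent killing. If you get it, screen survivors with both primers outside the arms, and check that the donor lacks the intact target. If you don't, check Cas9 by western, and confirm that both promoters and the codon usage suit Rhodobacter.

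After two months, I'd also move the arms and cassette into pK18mobsacB. Kanamycin selection followed by 10% sucrose is well established in this organism.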